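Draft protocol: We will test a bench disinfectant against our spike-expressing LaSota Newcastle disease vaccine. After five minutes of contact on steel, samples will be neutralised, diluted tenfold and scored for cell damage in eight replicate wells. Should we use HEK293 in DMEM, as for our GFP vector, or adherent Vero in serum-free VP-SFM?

Comments: A sample passes here when cells fail to react visibly. Whenever detection needs a response beyond the event itself, real events go uncounted. In kidney chips, some compounds kill cells without raising the injury marker KIM-1, possibly because they hinder its release, even though a control toxicant raises it.

Your GFP vector offers the same false reassurance. The vaccine may cause only isolated rounding on HEK293, so you could overlook surviving virus and approve an inadequate treatment. Visibility depends on construct and medium, and Vero is the better choice.

1. Seed 15,000 Vero cells per well in glutamine-supplemented VP-SFM.
2. Next day, replace the medium with 100 µL of diluted sample containing 1 µg/mL TPCK-trypsin.
3. Include untreated vaccine, and mocks with the same trypsin and neutralised disinfectant.
4. On days 4 and 7, score aggregates or monolayer disruption absent from the mocks.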